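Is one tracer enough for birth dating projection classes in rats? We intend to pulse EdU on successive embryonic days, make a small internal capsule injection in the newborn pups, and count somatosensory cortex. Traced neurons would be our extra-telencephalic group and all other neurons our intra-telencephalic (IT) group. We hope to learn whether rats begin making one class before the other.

Check before trusting that split. In newborn mouse barrel field, small subcortical injections and callosal tracing both miss essentially all neurons born on E12.5. Calling those early cells IT has no support and could reverse the apparent order. Rats may have a similar gap on their own timetable. Add a callosal fill in a second color, which is workable in mice at postnatal day 5, though not shown to be more accurate. Pilot the rat age and coordinates, and see whether your earliest cohort takes up either tracer. Then compare birth dates among traced neurons only, leaving the others unclassified.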